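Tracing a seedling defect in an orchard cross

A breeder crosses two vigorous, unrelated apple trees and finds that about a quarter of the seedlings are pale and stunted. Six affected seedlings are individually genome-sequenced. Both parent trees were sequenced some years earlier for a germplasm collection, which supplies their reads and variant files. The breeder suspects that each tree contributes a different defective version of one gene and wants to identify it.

The search should begin with the seedlings. Across the genome, record each gene in which all six share at least two rare heterozygous variants affecting coding sequence or splice regions. Consult the parental files afterward to work out phase, giving priority to genes with one allele from each tree.

Making that pattern an entry requirement is tempting, but it stakes the result on two parental calls being right. Slippage and ambiguous alignment around repeats can leave a true carrier scored as homozygous reference, and the gene then vanishes without warning. Allowing for blank genotypes does not repair this.

A shared variant reported in neither tree therefore stays listed until the parental reads have been examined. Compare them with the seedlings' reads for alternate allele counts, depth, strand balance and adjacent indels. Resemblance favors inheritance, low coverage is inconclusive, and the same signal in unrelated trees points toward an artifact. Confirm promising pairs by Sanger sequencing.

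How often such losses occur is not established. Counting well-supported seedling variants that are shared but lack a parental call gives a local indication.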